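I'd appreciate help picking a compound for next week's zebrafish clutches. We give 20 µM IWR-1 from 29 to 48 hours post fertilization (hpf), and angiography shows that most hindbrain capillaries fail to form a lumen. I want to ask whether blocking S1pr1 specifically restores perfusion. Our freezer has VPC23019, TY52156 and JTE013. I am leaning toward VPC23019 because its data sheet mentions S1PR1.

Start with TY52156 at 100 µM in the water. Despite its mammalian S1PR3 label, it acts selectively on zebrafish S1pr1. VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, so it cannot identify your receptor. JTE013 at 50 µM does not even rescue S1pr2 overexpression.

Support for these assignments is limited, so verify them first. Inject the four receptor mRNAs into separate batches of one-cell embryos, apply drug or vehicle from 5.5 to 24 hpf, and require that only the s1pr1 batch is rescued. Confirm any restored perfusion with s1pr1 knockout.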